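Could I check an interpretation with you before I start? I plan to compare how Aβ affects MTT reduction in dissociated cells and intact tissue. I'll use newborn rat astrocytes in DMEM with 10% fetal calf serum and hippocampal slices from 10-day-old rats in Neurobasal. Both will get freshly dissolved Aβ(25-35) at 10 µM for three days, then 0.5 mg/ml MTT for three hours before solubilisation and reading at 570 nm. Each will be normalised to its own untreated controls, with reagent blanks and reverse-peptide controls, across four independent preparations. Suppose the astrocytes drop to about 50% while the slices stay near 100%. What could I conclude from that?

The media are the first thing I'd weigh. Serum albumin binds Aβ and generally blunts its effects, yet your serum-fed cells are the ones responding, so that works against the difference. Serum also changes astrocyte state, and any antioxidant supplements in Neurobasal could offer protection. However, Aβ readily lowers MTT reduction in dissociated cells in serum-free media too, so medium is unlikely to erase a 50% effect.

The solvent and plastic seem minor concerns. Aβ(25-35) aggregates quickly after dissolving, and the astrocyte response would show that active peptide survives handling, although its access to the slice interior could be lower.

MTT itself does more than report. Aβ promotes export of formazan as surface crystals, which curtails further reduction in living cells. Solubilisation hides those crystals, and neither blanks nor reverse peptide distinguish this from death. It could account for much of the drop, which matters if you want to claim toxicity.

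With inactive reverse peptide, you could conclude that Aβ(25-35) halves MTT reduction in dissociated astrocytes but has no detectable effect on whole-slice reduction under these conditions. That answers your comparison, though it doesn't establish astrocyte death or tissue resistance. LDH release would address death, and astrocytes briefly adapted to Neurobasal would settle the medium question.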